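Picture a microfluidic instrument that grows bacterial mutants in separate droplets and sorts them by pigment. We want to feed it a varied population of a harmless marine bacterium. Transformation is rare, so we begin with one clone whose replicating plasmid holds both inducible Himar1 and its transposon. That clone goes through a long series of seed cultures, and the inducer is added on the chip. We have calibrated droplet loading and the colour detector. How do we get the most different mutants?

You might pick the fastest enzyme, since every droplet counts. But look upstream at those seed cultures. An uninduced promoter still makes a little transposase, which can wreck the donor or disrupt an essential gene. Suppose that costs a tenth of the cells per generation. After thirty generations you have 0.9^30, about four percent, of the expected yield. The chip cannot restore what the flasks lost.

So choose the strongest enzyme that lasts through the entire seed series. If you can shorten that series to a brief expansion on a temperature-sensitive plasmid, try hyperactive C9. Where C9 clones fail or fade, take E137K alone and restrain it twice, with a regulated promoter and a riboswitch. That is where you start in Chlamydia, where it persists and still makes insertions.

For our marine organism, we have to check. Run the whole series under selection next to empty vector. If the complete construct declines while each component alone is tolerated, reduce activity or translation again. Then induce, and count distinct chromosomal junctions before you sort.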